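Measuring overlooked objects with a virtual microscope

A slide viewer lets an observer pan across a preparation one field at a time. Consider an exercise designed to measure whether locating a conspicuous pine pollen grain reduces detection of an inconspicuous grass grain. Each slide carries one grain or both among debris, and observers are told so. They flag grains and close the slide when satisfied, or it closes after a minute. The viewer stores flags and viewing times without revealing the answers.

A quick calculation from these records would overstate the cost of finding the first grain. Knowing that pollen is present, observers keep panning until they locate some, after which stopping seems reasonable. This persistence improves scores on one-grain slides and does little for complete detection on two-grain slides. The raised baseline is then mistaken for a larger impairment.

Tell observers instead that a slide may carry zero, one or two grains. Supply some blank slides and permit closing without a flag. Prepare one-grain slides by digitally replacing either member of a pair with debris, and distribute the versions across blocks. For each observer, calculate:

Subsequent search miss effect = P(pine alone) × P(grass alone) − P(both).

Support for this advice comes from limited work with simple displays, so pilot the viewer. One-grain misses that last the full minute, while successful searches end earlier, suggest an inflated baseline. Report the briefing and all three rates. If the real task being modelled guarantees a target, retain that guarantee and confine your interpretation to that task.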